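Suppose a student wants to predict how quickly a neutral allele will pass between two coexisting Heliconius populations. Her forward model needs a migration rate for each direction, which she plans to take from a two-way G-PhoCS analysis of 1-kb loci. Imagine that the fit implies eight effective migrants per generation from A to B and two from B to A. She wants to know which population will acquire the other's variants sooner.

Question 1: What is the usual way to set the rates, and why does it fail?

Answer: One would copy eight and two from the posterior. But in Heliconius pairs exchanging more than about one migrant per generation, G-PhoCS returns different amounts and directions from run to run. Her prediction could reverse with another seed.

Question 2: What must she do before building in an asymmetry?

Answer: She needs three independently seeded runs, each converted using Nm(A to B) = M(A to B) × θ(B) / 4 and its mirror image. Here M is the scaled migration rate and θ(B) the recipient's scaled size. The runs must agree. Simulations matching her data and settings must also recover one-way migration and find no preferred direction when none exists.

Question 3: What goes into her model if the runs conflict?

Answer: She knows that gene flow is high, while its exact level and direction remain open. She should model a range of Nm above 1, covering equal exchange and both asymmetries, and present only conclusions that hold throughout.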